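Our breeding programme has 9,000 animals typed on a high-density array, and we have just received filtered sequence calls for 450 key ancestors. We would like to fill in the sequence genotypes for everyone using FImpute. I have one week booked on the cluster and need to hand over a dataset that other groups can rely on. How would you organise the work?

Spend the first morning finding places where sequence variants are crowded and array markers are scarce. They survive ordinary filtering, yet one can stop FImpute for an entire chromosome, and hunting for it blindly could consume your booking.

1. Tabulate both counts for each consecutive megabase. Mark windows well below their chromosome's median marker count, giving priority to those with surplus variants. There is no established threshold, and some marked windows will be fine.

2. Launch the jobs. When one dies, cut its worst marked block from the reference, targets and map, reindex the markers and resubmit before requesting more memory.

3. Divide the sequenced animals of your target breed into five groups. Withhold each from the reference in turn, reduce it to array markers and impute it. Plot the mean correlation with true genotypes per megabase, since chromosome averages conceal local failures.

4. Hand over an interval list with the genotypes. Label removed blocks as untested, and warn users against trusting associations wherever the correlation falls below about 0.7.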